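Neutralizing antibodies that are equally potent when premixed with a cytokine can differ about tenfold when the cells making that cytokine share the well. With antibodies against IL-23p19, in co-cultures of CD64-positive THP-1 producers and reporter cells, a wild-type IgG1 is about 5 to 20 times more potent than the same antibody with Fc-silencing LALA mutations. Premixed with soluble cytokine, the two perform alike. Ranking antibodies in a soluble assay alone therefore misses the gap and makes Fc silencing look cost-free. Be alert whenever you change or compare Fc formats and your target comes from cells bearing Fcγ receptors.

The gap depends on an Fc that can bind Fcγ receptors: silencing the Fc lowers co-culture potency, and restoring it raises potency. CD64 is the likely receptor. Wild-type antibody binds CD64 on myeloid cells and captures the IL-23 they secrete, and this capture at the source is one possible explanation for the gap. Alternatively, the gap could come from producers taking up antibody-bound cytokine and clearing it from the well.

To detect an Fc contribution, titrate matched wild-type and Fc-silenced antibodies both in producer-reporter co-culture and premixed with conditioned medium. Use the same reporter in both assays, keep each antibody pair on one plate, and include an isotype control.

For IL-23 from THP-1 cells, a workable starting point is to prime the producers overnight with 10 ng/mL IFNγ. In each well of a 96-well plate, combine 250,000 producers, 20,000 reporters, antibody and 8 µg/mL R848. Read the co-culture at the peak of the antibody-free signal, about 16 hours, and the conditioned-medium assay at about 5 hours.

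The 5- to 20-fold figure compares Fc formats within co-culture. It does not tell you whether the wild type gains potency relative to the soluble assay, the silenced antibody loses it, or both. Do not assume that either will keep its soluble IC50, and use a dilution range wide enough to reach both plateaus.

The advantage holds for two different antibodies in this one system. Whether it extends to other cytokines, other producers or living tissue is uncertain, as is whether it survives competition from human IgG. With another target or Fcγ receptor-bearing producer, run the comparison before treating Fc formats as interchangeable, and include human IgG if your intended setting contains it.

If a gap appears only in co-culture, rank your antibodies there, in their final Fc format. Otherwise, keep using the soluble assay.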